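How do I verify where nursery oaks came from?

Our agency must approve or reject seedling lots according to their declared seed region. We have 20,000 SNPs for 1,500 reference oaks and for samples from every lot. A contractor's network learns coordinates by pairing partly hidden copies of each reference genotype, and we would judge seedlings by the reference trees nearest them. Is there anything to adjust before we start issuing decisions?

Retrain with random one-allele changes in every copy. Sample a fresh rate uniformly between 0 and 0.99, and with that chance make each homozygous call heterozygous and each heterozygous call either homozygote, by coin toss. Keep hiding markers only as a later, supplementary step.

Hiding alone, however aggressive, can misplace several times as many new samples, so you could reject honest lots. It may let the network identify trees from their remaining exact calls. The gain is unproven for subtle structure like oak's, so check both models against withheld trees of known origin.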